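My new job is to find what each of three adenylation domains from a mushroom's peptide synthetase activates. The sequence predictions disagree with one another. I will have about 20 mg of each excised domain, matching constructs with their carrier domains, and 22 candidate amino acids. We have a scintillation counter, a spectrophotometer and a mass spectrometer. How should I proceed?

Any assay I choose may set a condition beyond the activity itself, and whatever fails that condition will look dead. A weak phosphate transporter can fail to rescue yeast, probably because growth requires it to supply the cell's whole demand.

The customary choice, ATP-pyrophosphate exchange, sets the condition that adenylation must run in reverse. Using it alone, I could lose an assignment and wrongly blame my construct.

I'll start with exchange and accept clear profiles. But working domains can give nothing, probably because they hardly reverse, so any blank one gets all 22 substrates again by hydroxylamine trapping. Forward activity is enough there. I'll use 150 mM hydroxylamine and 10 µM enzyme for 16 hours at 30 °C, then read the iron complex at 540 nm against blanks.

For confirmation I'll weigh the phosphopantetheinylated constructs after loading, looking for the amino acid's mass minus 18.01 Da. Excess substrate can give several attachments, so I'll offer only about two equivalents of amino acid and ATP.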